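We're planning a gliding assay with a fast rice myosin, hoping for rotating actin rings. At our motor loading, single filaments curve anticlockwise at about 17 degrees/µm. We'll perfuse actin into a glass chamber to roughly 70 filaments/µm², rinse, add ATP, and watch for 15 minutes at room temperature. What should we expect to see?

Best answer: The usual concern is that a different myosin won't curve paths enough, but yours turns tightly enough to trace circles about 7 µm across. What catches my eye is a single, very generous dose of starting material. Yields often rise and then fall with dose, as unproductive routes take over. In fermenters, a faster enzyme can give less final product, possibly because its reactive intermediate accumulates and harms the cells.

For you, the unproductive route is streaming along the perfusion axis, which crowding apparently stabilises. I suspect you'll see mostly streams, with few or no rings, and be tempted to write off the motor.

With another fast plant myosin, rings do best at about 15 filaments/µm², near the onset of collective motion, and mature in ten minutes. Adding more makes them later and rarer well before coverage is complete. To check yours, run a chamber at 15 alongside the planned one, starting from about 2.4 µM filamentous actin. Bind without ATP, rinse, add ATP and record both for 20 minutes. If crowding is the obstacle, the lighter chamber should give more rings sooner, and you should adopt that loading.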